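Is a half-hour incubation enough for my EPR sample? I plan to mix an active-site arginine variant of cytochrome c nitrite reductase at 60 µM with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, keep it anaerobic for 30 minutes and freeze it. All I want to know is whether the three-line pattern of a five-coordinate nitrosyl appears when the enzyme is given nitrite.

Yes. That preparation falls short when you need maximum signal or nearly filled sites, since a variant like this can give half or less of its possible intensity with so little reductant. For those purposes, you would add an NO donor and wait a further hour.

You only need to recognize the triplet, and a partly occupied sample gives a usable spectrum for that. Keeping nitrite as the sole source of NO also makes your conclusion more direct. Reduce for 30 minutes and freeze as planned.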